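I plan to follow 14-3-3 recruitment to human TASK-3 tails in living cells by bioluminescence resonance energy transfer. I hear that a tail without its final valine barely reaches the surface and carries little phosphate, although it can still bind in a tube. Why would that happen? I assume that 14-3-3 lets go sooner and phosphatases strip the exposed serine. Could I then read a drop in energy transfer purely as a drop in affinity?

No, because the deletion changes both phosphorylation and affinity, and your signal depends on both.

Let p be the fraction of tails carrying phosphate. Unphosphorylated TASK tails bind no isoform detectably, so only that fraction contributes. At a free 14-3-3 concentration C, its occupancy in a simple model is C/(Kd + C). The specific signal is therefore proportional to p × C/(Kd + C), and one reading cannot determine both p and Kd.

The deletion raises Kd only severalfold to roughly twentyfold, leaving most isoforms binding in the low micromolar range. Sigma is the exception, with binding too weak to measure. The deletion also leaves much of the reporter unphosphorylated, and most surface expression is lost.

Your explanation is possible but unproven. Phosphorylation by purified PKA falls about threefold, which needs no phosphatase, and trafficking probably fails because poor phosphorylation and weaker binding combine. Whichever explanation holds, you need to measure each term independently.

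1. Fix p at one by ordering synthetic parent and deletion phosphopeptides, with unphosphorylated peptide as a control.

2. Obtain Kd by fluorescence polarization. Titrate 10 nM labelled peptide with 1 nM to 100 µM 14-3-3, running both tails together against several isoforms, including the one in your sensor.

3. Estimate p by running parent, deletion and serine-to-alanine constructs from cells on one 75 µM Phostag gel, with and without phosphatase. Divide the phosphatase-sensitive shifted signal by the total reporter signal.

4. Compare the two tails as kinase substrates for 10 minutes at room temperature with 20 nM PKA and 100 µM ATP. This measures the kinase defect without any phosphatase present.

5. Set the nonbinding baseline for energy transfer with the serine-to-alanine construct, and report the deletion's signal beside its measured p and Kd, as that of an underphosphorylated tail with weakened binding.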